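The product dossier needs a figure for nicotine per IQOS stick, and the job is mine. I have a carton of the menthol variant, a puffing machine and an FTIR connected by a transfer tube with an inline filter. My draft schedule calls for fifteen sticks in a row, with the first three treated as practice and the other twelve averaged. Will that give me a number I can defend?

On reflection, I would be dropping my least delayed measurements. IQOS nicotine comes through with the other gases to begin with, then lags more as sticks accumulate. If the reason is that it settles in the tube and later evaporates, some could even be credited to the wrong stick. Our reference cigarette check won't help, since cigarettes don't develop that lag.

So I'll make the fifteen a test of the rig, starting with a clean tube and unused filter. For each stick I'll note how long after carbon monoxide the nicotine peaks, and sum concentration × flow × time step right through the tail. Working from peak concentration would only give me an upper limit. Afterwards I'll clean up, replace the filter and see whether a sixteenth looks like the first.

With stable timing and yield, all fifteen count. With drift, I'll take sticks one to four and repeat in fours, cleaning and changing the filter each time. That is a usable design, but I can't assume that earlier means more accurate. I'll book direct pad collection from the same carton and submit the FTIR figure only if the pads bear it out.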